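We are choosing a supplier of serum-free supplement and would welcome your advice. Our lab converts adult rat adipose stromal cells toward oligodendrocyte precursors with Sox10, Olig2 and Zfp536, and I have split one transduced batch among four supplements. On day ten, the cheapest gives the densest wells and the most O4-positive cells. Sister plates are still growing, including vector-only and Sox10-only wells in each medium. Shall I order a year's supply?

Delay the order and compare myelin-associated glycoprotein (MAG) staining at four and six weeks. Sox10 alone produces growth and O4, so your favorite supplement may simply expand unconverted cells. Conversion first shows at three to four weeks. MAG appears early in that process and is absent from the starting cells, unlike MBP, MOG, CNPase and O1. Set its threshold on vector-only wells, image whole wells, and count positive cells with small bodies and branched processes. Choose by their percentage of intact nuclei, compared with Sox10 alone in each medium, and check colony counts too.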